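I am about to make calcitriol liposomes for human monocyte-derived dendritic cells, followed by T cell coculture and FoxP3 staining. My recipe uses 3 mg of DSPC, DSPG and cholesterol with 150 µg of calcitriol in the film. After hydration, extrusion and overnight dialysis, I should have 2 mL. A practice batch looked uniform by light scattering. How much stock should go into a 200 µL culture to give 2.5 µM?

Replace the DSPC with DOPC, and set the volume from a calcitriol assay of the finished stock. Cholesterol-containing DSPC vesicles retain only about 2% of the drug after this procedure, whereas DOPC vesicles retain about 60%. That holds with either anionic DSPG or cationic DPTAP. Size, polydispersity and zeta potential look much the same at both loadings, so your practice run says nothing about content.

1. Estimate the stock in µM as 2.4 × µg added × fraction retained / final mL. Your recipe predicts 3.6 µM with DSPC and 108 µM with DOPC. Assuming complete loading would give a misleading 180 µM.

2. Check that the dose fits. Reaching 2.5 µM would take about 140 µL of DSPC stock in a 200 µL culture, displacing most of the medium. With DOPC, it would take about 4.6 µL. Confirm that the cells tolerate the accompanying lipid.

3. Prepare the DOPC batch, saving one aliquot before extrusion and another after dialysis. Quantify calcitriol and lipid in both by reversed-phase chromatography.

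4. Calculate percent loading as 100 × calcitriol concentration after dialysis / concentration before extrusion, correcting for any change in volume. Work out lipid recovery the same way. If drug and lipid fall together, you lost vesicles. If the drug falls much further, it loaded poorly.

5. Add a volume in µL equal to 2.5 × 200 / measured stock in µM, counting it within the 200 µL total. Recalculate for every batch.

6. Include empty liposomes at each batch's lipid dose, along with free calcitriol for comparison.

7. Reassay after storage, since stable size and charge do not show that the drug stayed in.

The retention figures come from a single laboratory and may shift with cholesterol content, drug-to-lipid ratio or purification, so let your own assay decide the dose.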